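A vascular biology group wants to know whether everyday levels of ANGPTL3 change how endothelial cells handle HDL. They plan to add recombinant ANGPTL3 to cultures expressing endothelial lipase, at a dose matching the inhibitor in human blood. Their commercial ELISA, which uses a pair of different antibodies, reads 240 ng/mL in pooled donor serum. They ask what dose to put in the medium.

Let T be trimer mass and M be monomer mass. Two different epitopes occur on both, so the reading is roughly T + M. Only trimers appear to inhibit, and limited evidence suggests that M dominates serum. Recombinant protein is mostly trimer, so 240 ng/mL probably overdoses more than twofold.

Now capture and detect with one monoclonal. Capture consumes a monomer's sole epitope, removing M. Verify this in size-fractionated serum: spiked trimer should raise the early peak, while spiked monomeric mutant should barely register. Then dose recombinant trimer to match T.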